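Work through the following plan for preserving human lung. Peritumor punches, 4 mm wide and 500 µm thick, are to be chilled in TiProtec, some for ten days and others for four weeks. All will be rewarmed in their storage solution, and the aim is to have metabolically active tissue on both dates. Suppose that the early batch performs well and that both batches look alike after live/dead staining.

**Would those observations show that the later batch has kept its metabolism?**

They would not. In such punches, stored for three to four weeks and rewarmed this way, TiProtec's iron chelators lower metabolic activity measured by Alamar Blue. An early test misses this late penalty. Staining can miss it too, because it detects esterase activity and membrane integrity instead of reducing activity.

**How should retained activity be measured?**

Assay triplicate punches after an overnight rest, and again after storage and 3 h of rewarming at 37 °C. Each is shaken for 2 h at 37 °C in 445 µL warm phenol-red-free DMEM/F-12 plus 5 µL Alamar Blue. Read fluorescence at 560/590 nm, remove the blank, and divide the second value by the first.

**Which formulation should each batch receive?**

Give the ten-day batch complete TiProtec, since over that period chelators keep gene expression closer to that of fresh tissue. For the four-week batch, omit both deferoxamine and LK 614, and plan on about half of fresh activity, some five times what the complete solution leaves.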